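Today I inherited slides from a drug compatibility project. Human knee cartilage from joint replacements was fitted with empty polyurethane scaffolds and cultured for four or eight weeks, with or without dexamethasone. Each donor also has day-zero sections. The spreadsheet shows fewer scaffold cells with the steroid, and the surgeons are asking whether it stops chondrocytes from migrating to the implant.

These counts begin with cells getting free of dense matrix, apparently mostly where the articular surface breaks down in culture. If dexamethasone slows that breakdown, counts could fall with migration unimpaired. I therefore need an erosion grade beside every count.

I'll reread the vertical sections blind, rating the whole surface 0 if smooth, 1 if the thin lamina splendens is missing, 2 if moderately eroded, and 3 if gone. Stain intensity can't tell me this. Day zero matters especially, because arthritic tissue starts out damaged. On each slide I'll tally scaffold surface cells, interior cells and cartilage outgrowth separately.

After reducing each explant to one summary, I'll graph erosion and counts by treatment and week, then compare groups both outright and within similar grades. Fewer cells with smoother cartilage would suggest protection. Fewer at equal erosion would make reduced migration or proliferation more plausible. Without shared grades, I can't tell.

Reports from other labs are inconsistent and this matching is unproven, so I'll check the association donor by donor. Living knees also have other cell sources.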